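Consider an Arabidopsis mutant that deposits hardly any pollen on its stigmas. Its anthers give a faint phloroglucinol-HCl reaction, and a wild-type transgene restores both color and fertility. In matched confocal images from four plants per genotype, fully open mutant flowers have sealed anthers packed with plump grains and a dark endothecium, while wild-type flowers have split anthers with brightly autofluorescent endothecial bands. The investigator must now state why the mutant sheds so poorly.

Start from the state of the anthers in open flowers. They are sealed and full of pollen when wild-type anthers have already split, so the poor shedding should be attributed to failed dehiscence.

That conclusion would be premature if it rested on faint staining and rescue alone. Phloroglucinol responds mainly to coniferaldehyde residues, and an anther that barely reacts can still be lignified, open on schedule and release little because its grains have aborted. Here the images exclude that explanation, since the pollen is present and has no exit. The endothecium has also lost its autofluorescence, which independently supports reduced lignin deposition.

The investigator can therefore proceed with the ordinary interpretation. Score the proportion of closed anthers per plant in the existing images, present it beside the wild-type value, and show the staining and fluorescence together. A suitable statement is, "Mutant anthers retain their pollen because they fail to open at anthesis, consistent with reduced lignification of the endothecium." This is a recognized behavior of secondary wall mutants, and no further experiment is needed to report it.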